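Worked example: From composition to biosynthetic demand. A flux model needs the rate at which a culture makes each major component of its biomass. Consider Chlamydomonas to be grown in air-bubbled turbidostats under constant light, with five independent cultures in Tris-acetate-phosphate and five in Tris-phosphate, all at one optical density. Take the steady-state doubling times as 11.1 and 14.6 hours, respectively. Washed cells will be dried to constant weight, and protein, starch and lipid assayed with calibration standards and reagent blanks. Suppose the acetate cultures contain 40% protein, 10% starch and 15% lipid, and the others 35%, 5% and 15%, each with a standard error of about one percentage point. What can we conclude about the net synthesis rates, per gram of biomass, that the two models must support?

At turbidostat steady state, composition is constant, so each component's net synthesis rate equals its mass fraction multiplied by the specific growth rate, ln 2 divided by doubling time. Growth rates are 0.0624 per hour with acetate and 0.0475 without.

Could the protein difference be noise? Five percentage points is about 3.5 standard errors of the difference, making that unlikely. It might reflect faster growth, but each model needs its own culture's composition whatever the cause.

In mg per gram dry biomass per hour, the acetate model must support about 25.0 for protein, 6.2 for starch and 9.4 for lipid, against 16.6, 2.4 and 7.1 without acetate. All three demands rise, roughly 1.5-fold, 2.6-fold and 1.3-fold, respectively.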